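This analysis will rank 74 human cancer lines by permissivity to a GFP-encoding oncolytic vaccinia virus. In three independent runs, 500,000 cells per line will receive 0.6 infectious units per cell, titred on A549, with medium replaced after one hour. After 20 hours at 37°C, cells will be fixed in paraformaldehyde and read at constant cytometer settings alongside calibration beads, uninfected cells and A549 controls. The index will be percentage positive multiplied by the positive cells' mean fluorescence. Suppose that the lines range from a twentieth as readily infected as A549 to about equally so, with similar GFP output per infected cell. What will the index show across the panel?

The index responds to how many cells cross the GFP threshold and how brightly those cells fluoresce. With similar output per infected cell, it will mainly follow the infected fraction.

A saturating dose could hide differences in that fraction. At 0.6 infectious units per cell, however, Poisson statistics predict that about 45% of A549 cells are initially infected, assuming adsorption comparable to the titration. Lines a half, a fifth and a twentieth as susceptible would reach about 26%, 11% and 3%. The twentyfold range thus becomes about fifteenfold, because some cells receive more than one infectious unit. That compression is mild and preserves the order.

Secondary spread could add positive cells, since vaccinia produces progeny well within 20 hours. Most progeny remain cell-associated, though, and early spread is local. It may lift the percentages and bunch the highest lines somewhat, but it is unlikely to bring a culture starting at 3% close to one starting at 45%.

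At the bottom of the range, autofluorescence from fixed cells could mimic infection. A line with no infection would show only the tail above its own uninfected gate, roughly 0.1% to 0.5% of events, all of them dim. A true 3% gives about 300 positive events per 10,000 cells, and vaccinia-driven GFP is normally far brighter than that background. Even the weakest lines should therefore be distinguishable from zero.

The index should show a graded spread of roughly fifteenfold, running from around 5% to 10% of the A549 value up to about the A549 value itself. The differences will come chiefly from percentage positive, and the ranking should follow how readily the lines are infected, with only close neighbours exchanging places. The planned dose suits this panel.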